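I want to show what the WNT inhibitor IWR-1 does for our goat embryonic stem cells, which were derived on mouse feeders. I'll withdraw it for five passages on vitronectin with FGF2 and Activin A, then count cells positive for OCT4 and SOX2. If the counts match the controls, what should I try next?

Consider whether your simplified culture leaves the additive anything to fix, since a helper goes unnoticed when nothing is limiting. The wall-loosening protein expansin can stop boosting a cellulose-grafting enzyme at that enzyme's ideal pH, perhaps because the enzyme then manages alone.

By dropping feeders you probably drop a WNT source, and could undervalue its blocker. Bovine cells require IWR-1 on feeders but can keep both markers without it in your conditions, unless WNT is stimulated. Labs disagree about this, and goats need their own check.

Repeat with and without 2.5 µM IWR-1, each with and without the WNT activator CHIR99021, starting at 3 µM. Include withdrawal on feeders. If the need is conditional, the activator should abolish the markers within about five passages, and IWR-1 should preserve them.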